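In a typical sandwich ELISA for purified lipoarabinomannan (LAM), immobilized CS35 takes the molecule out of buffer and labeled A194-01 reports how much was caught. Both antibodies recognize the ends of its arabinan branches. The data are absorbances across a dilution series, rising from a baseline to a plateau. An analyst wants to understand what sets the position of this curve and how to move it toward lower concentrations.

Start with what produces absorbance. A molecule must offer at least one usable terminus for capture and another for detection. If it has N termini, of which a fraction f are accessible, it offers Nf sites. Well below saturation, signal is approximately proportional to C × p × d, where C is concentration, p is the chance of capture and retention, and d is the number of detectors per retained molecule. Both p and d should rise with Nf.

In native LAM, roughly a third or more of the termini bear succinate inside the epitope, which probably lowers f. Esters are labile in mild base while glycosidic bonds survive, so deacylation should raise f and preserve N.

Base also takes away the anchor's fatty acids. Keeping them seems attractive because they promote multivalent aggregates, and they do appear necessary for good adsorption to plastic. Here, however, an antibody holds the glycan, and the balance favors removal. Expect saturation at about eight- to tenfold lower concentration. The model explains the direction but does not fix that size, and dispersal of aggregates may play a part.

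The procedure follows from this reasoning:

1. To raise f, combine half the stock with an equal volume of 0.5 N NaOH at 37 °C. Compare 30, 60 and 120 minutes, keeping the earliest time that gives the full shift.
2. Stop with equimolar acid and desalt. Take the other half through the same handling with acid and base already combined.
3. To make C comparable, measure recovered carbohydrate in both.
4. Coat with CS35 at 10 µg/mL and block with 1% BSA. Apply twofold PBS dilutions from about 12.5 ng/mL, going three or four lower for deacylated LAM and covering both ends of each curve.
5. Allow 90 minutes at room temperature, then use biotinylated A194-01 at 250 ng/mL and streptavidin-HRP.
6. Calculate gain = EC50(native)/EC50(deacylated). Obtain detection limits independently from the blank mean plus three standard deviations.

A gain near one calls for checking recovery and the disappearance of succinate proton NMR signals around 2.4–2.6 ppm. The argument fails for antibodies requiring lipid or ester groups and remains unproven in body fluids.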